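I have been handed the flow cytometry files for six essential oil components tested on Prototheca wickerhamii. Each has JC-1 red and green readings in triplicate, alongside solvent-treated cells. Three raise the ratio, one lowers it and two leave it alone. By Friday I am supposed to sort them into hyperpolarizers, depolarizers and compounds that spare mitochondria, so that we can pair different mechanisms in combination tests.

Those bins only work if the ratio follows potential in these cells, and nothing in my folder shows that. In this species CCCP, which should collapse the potential, can push the ratio up. The evidence is narrow, but I could end up pairing "opposite" compounds that do the same thing.

So I first need a run with solvent, several CCCP doses and the compounds, all stained identically, plus dye-free treated cells. I'll subtract background, inspect each channel, and divide each red/green ratio by its replicate's solvent ratio.

I'll read CCCP first. A value clearly below 1 provisionally supports the usual reading, which I'd confirm using a second probe that passes its own uncoupler control. A value near or above 1 leaves me without directions. Swapping the labels won't help, since the dye might not be following potential at all.

The third bin is shaky too, because injured mitochondria can give an unchanged ratio.

For Friday, I'll supply ratio changes, explain that the assay is unvalidated and has behaved paradoxically in this species, and advise against choosing pairs from it yet.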